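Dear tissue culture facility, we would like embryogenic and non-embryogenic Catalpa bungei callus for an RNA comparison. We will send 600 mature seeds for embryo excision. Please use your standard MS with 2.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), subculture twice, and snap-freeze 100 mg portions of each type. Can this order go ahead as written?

Thanks for checking. The order relies on a house recipe suiting this particular species. Defaults reflect the plants they were developed for, and an exception can leave you sampling something quite different from what you intended.

These embryos make brown callus on our standard medium, and it dies on subculture, so you would probably be extracting RNA from necrotic tissue. The cause is unknown, and the evidence comes from a single genotype.

We suggest inducing on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA). We would keep the green, compact callus, since embryogenic tissue arises from it later, and move it to DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Both your samples would be collected after a return to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.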